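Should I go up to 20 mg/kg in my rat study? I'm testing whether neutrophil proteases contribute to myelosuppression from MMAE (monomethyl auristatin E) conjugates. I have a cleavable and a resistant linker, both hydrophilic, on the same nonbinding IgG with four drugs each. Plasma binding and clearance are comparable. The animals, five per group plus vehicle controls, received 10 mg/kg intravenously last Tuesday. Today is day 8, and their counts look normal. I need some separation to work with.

Stay at 10 mg/kg and dose the same animals again today, then on days 15 and 22, provided your animal protocol covers it. Normal counts at this stage are compatible with a real cleavage effect, since that injury seems to be delayed and cumulative. A bigger single dose risks bringing out acute toxicity from nonspecific uptake. That tracks hydrophobicity and would probably hit both of your groups alike.

Get neutrophil and reticulocyte counts just before the last injection and on day 28 or 29. The contrast between linkers at those times is your main result. On day 29, collect sternum and femur for myeloid and erythroid grading. Lower late counts and emptier marrow with the cleavable linker would support your hypothesis, though they would not tell you which protease acts or where.

Assay unconjugated MMAE if you can. A higher level in the cleavable group is an expected result of cleavage and does not mean your matching failed. Support for exactly four doses is slim, but stopping sooner would leave a negative hard to interpret.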